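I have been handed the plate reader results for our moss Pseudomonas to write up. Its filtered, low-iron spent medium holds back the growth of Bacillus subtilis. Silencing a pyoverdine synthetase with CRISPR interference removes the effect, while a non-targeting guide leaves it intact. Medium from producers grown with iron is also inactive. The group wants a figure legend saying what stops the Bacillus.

Both treatments acted on the living producer, so either could have removed other products that depend on the pyoverdine pathway. I can't name a molecule yet. I need to purify pyoverdine, check it by HPLC and repeat the growth curves at doses bracketing its level in spent medium, with iron-loaded and solvent controls. I'll also compare several low-iron media, since abundant pyoverdine without inhibition would argue that it is insufficient. If realistic doses reproduce the effect and the activity purifies with it, I'll name it. Meanwhile, my legend says that inhibition requires the gene and low iron.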